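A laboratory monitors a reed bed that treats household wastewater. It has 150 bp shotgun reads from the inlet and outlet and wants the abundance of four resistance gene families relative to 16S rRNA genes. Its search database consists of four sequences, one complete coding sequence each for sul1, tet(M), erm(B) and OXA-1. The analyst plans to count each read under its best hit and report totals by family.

Best-hit counting is appropriate for this task. It becomes misleading when a database offers the same sequence under several names. CARD v3.1.4, for example, lists shortened copies of OXA-4 as OXA-33 and OXA-140. Hits to those entries must be traced to the full-length allele and confirmed by assembly, rather than counted separately or renamed OXA-1.

Here the database holds four complete, unrelated genes. None is contained in another, so there are no duplicate entries among which a gene's reads could be divided. Nothing needs merging, and family totals do not require assembly. Proceed as usual.

1. Trim adapters and remove poor-quality reads, using the same settings for inlet and outlet.
2. Search the reads against the four references. Apply the same identity and alignment length thresholds to every sample, so that weak matches are excluded consistently.
3. Keep the best passing hit for each read and total the reads for each reference.
4. Count the 16S rRNA gene reads in the same libraries. Treat paired reads in the same way for both counts.
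5. Calculate copies per 16S gene as (gene reads / gene length) / (16S reads / 16S length). Express both lengths in base pairs. Dividing by length corrects for the tendency of longer genes to collect more reads.
6. Compare inlet and outlet values for each family, showing the variation among any replicates. Give the raw counts too, because ratios based on a few reads are imprecise.

Label the beta-lactamase result "OXA-1 family," since that reference also collects reads from closely related alleles. State the references and thresholds with the results. A lower outlet value means that the family has become less abundant relative to 16S genes, which is the comparison the laboratory set out to make.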